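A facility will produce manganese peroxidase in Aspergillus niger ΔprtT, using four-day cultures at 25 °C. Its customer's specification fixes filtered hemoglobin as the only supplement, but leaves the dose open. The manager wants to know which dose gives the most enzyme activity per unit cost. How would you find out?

Model answer: A whole additive is being varied, so its parts cannot be told apart. That misleads when one part is credited, as when mast cells bind antibodies nonspecifically and are assigned lineage markers they lack. Similarly, hemoglobin's boost may owe nothing to heme. Soy protein or skim milk at 5–7.5 g/L can match it when hemin fails and albumin does little. Findings are mixed, so anyone claiming heme limitation should check those proteins.

This manager makes no such claim and cannot change supplements. The best dose is the same whichever part acts. Run replicated cultures from zero to 10 g/L hemoglobin, subtract matching medium blanks, and choose the highest activity per total cost.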